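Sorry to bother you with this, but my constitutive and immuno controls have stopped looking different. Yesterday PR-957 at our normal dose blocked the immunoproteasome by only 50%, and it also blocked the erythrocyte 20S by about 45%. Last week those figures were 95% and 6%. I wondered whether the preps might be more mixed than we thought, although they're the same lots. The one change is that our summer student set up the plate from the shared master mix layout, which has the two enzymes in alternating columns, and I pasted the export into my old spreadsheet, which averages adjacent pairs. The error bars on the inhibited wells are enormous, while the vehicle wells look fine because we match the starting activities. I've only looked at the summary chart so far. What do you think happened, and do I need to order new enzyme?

Your spreadsheet is almost certainly averaging the two enzymes together, so don't order any. The mean of 95% and 6% is about 50%, close to both of yesterday's figures. Pairing one blocked well with one active well also explains the huge error bars, while matched starting activities hide the mixing in the vehicle wells.

Open the raw export and look at the inhibited wells, which should alternate between low and high. Confirm the layout with your student, regroup by enzyme and recalculate against each enzyme's own vehicle wells. You should recover yesterday's experiment without repeating it.

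If individual wells really are all near 50%, rerun a few from separate enzyme aliquots to check for mixing during setup. Adding a plate map to the spreadsheet will stop this recurring.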